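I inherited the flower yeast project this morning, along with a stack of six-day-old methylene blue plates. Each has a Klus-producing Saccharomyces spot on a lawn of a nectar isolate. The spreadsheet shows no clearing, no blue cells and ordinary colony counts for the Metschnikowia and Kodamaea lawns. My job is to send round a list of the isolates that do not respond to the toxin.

What do those columns really tell me? They all ask whether cells grew or died. An isolate could pass all three and still produce a late, raised white ring enriched in elongated cells. For now, I can only write "no killing detected; morphology not assessed."

So the plates stay. I have no proven halo-forming pair to set the timing, so I will look every second day for a fortnight, knowing that this is a guess. Anything resembling extra-thick lawn gets its own note.

Old plates may run short of nitrogen, which can also elongate cells. I therefore need fresh plates that include the cured producer, checked for loss of satellite RNA and killing. A ring around both spots cannot be pinned on the toxin.

Then I need the microscope, ring or no ring. I will fix a shape cutoff and count elongated cells per normal cell beside each spot and far away, across about ten independent replicates.

This response is documented in only one target strain, so I may find nothing. With working controls, I could then write "no response detected."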